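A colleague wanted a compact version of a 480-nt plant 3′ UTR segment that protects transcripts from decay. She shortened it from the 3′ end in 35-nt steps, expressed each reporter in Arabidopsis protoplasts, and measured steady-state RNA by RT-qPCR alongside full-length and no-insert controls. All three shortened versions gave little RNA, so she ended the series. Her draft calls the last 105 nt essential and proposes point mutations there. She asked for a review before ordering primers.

The primers should wait until she has cut deeper. Each truncation leaves a remnant and creates a junction. Part of a dispensable hairpin may mispair with the functional core and disable it, and all three constructs could share that defect. Replicates would simply repeat it, whereas removing the rest of the hairpin could restore protection. I recommend this plan.

1. Predict or probe the secondary structure, and design cuts that remove whole domains. Even a cut in unpaired sequence outside a stem can fail.

2. Spread endpoints across the segment, with several 5–10 nt apart just past each domain's inner edge. If the structure is uncertain, cut every 20–25 nt.

3. Calculate retained activity as (construct − no insert)/(full length − no insert), with a cutoff based on control scatter. An active construct shows that the missing sequence is dispensable in this reporter. An inactive one is ambiguous.

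4. Set the provisional boundary at the shortest reproducibly active construct, even if longer ones fail, preferably with active neighbors. This step matters most. Stop only when deeper cuts, including removal of the next whole domain, stay inactive.

5. Map the 5′ end likewise and combine the trims, since the ends may be redundant. Confirm the mechanism by inhibiting the relevant decay pathway, which should raise unprotected RNA and leave protected RNA unchanged.

6. Only then mutate the core. Compare internal deletions with equal-length scrambled replacements and with length restored at either end. Rescue suggests a length or spacing requirement.

7. Test the core and full segment at another position. Keep flanking sequence when moving the element, because a core that works at its native site may fail elsewhere.

Evidence for such recovery is thin. Its frequency is unknown, and junction or spacing effects could explain it as well as misfolding. If her deeper cuts never restore activity, her original boundary stands.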